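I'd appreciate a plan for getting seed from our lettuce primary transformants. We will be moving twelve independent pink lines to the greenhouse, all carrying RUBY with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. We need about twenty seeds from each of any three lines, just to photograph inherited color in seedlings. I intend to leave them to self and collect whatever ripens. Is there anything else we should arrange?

Let all twelve plants self, just as you intend. Pink lettuce transformants with that cassette usually set seed, and you need only a small harvest from a quarter of them.

The plants that call for extra arrangements are primary transformants that are deep red throughout, particularly those with the strong lettuce ubiquitin promoter. They can look excellent and still finish with between zero and about fifty selfed seeds. If your project depended on such plants, I would have you give them wild-type pollen and keep paler reserves. Yours are pink and carry the weaker cassette, so a crossing program would add work you have no reason to take on.

Here is the routine I would follow.

1. Wash the agar from the roots, pot each plant separately, and label it with its line number. Keep the plants under a clear cover at first, opening it gradually over a week or so.
2. Grow them under your normal lettuce conditions, and stake the stems as they bolt. Avoid severe heat during flowering and keep aphids under control.
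3. Put a breathable bag over each flowering stalk before the heads open. This keeps the lines separate and catches loose seed. The flowers will pollinate themselves.
4. Collect heads as they dry and show their white fluff, usually two to three weeks after opening. Use one envelope per plant.
5. Dry and clean the seed, and count the plump ones. Take more than twenty where you can, to allow for incomplete germination.
6. Sow in cool conditions beside some wild-type seed for a color comparison. Expect some green seedlings as the transgene segregates.

Book bench space for the twelve plants, and take your photographs from the first three lines that supply enough seed.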